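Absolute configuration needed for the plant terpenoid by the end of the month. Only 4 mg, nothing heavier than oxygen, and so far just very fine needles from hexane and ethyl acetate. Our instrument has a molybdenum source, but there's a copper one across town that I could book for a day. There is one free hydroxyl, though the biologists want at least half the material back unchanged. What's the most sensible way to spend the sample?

Book the copper source and try the unmodified compound. Oxygen's anomalous signal is usually sufficient with good copper data, and crystallisation consumes almost nothing.

1. Set aside 2 mg for the biologists now.
2. Screen your existing needles, since even one 10 to 20 microns thick may work on a modern microfocus instrument.
3. Use 1 mg for four or five small trials, such as slow evaporation from methanol, acetonitrile or aqueous acetone, and pentane diffusion into toluene. Seed with a needle and recycle failures. Check candidates on molybdenum before travelling.
4. Collect at 100 K to about 0.83 Å, with complete Friedel coverage and a multiplicity of at least 10. Aim for a Parsons Flack parameter near zero with an uncertainty of about 0.1 or less, supported by Hooft analysis.
5. If nothing suitable grows within ten days, convert the last milligram to the 4-bromobenzoate, which would give ample signal on your own instrument if it crystallises. Rehearse on a cheap alcohol first.

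If the hydroxyl is secondary and accessible, I would spend that last milligram on the two Mosher esters instead, as they need no crystals. If it is tertiary, skip esterification and compare measured and calculated ECD spectra, provided you have a chromophore and know the relative configuration.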